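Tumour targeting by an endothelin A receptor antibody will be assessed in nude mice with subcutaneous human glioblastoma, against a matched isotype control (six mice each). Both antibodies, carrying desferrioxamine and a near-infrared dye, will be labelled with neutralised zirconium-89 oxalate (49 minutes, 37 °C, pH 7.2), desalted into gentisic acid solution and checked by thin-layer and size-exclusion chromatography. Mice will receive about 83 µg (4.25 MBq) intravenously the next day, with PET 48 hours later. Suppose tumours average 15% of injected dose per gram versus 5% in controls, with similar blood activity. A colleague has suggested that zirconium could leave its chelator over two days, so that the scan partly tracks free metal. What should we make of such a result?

I'll follow the zirconium from the vial. At pH 7.2 and 37 °C, desferrioxamine should capture most of it. Leftover oxalate complex is removed by desalting, and residual free metal or aggregates would show in the chromatography. Overnight radiolysis could release a little, but gentisic acid limits that.

In the mouse, some zirconium does escape desferrioxamine, though usually only a small share by 48 hours. It goes mainly to bone, especially the joints, which I can separate from a subcutaneous tumour. To explain the result, free metal would have to add ten percentage points per gram in one group only. Both antibodies carry the same chelator, and similar blood activity argues against very different stability or delivery. Any shared free-metal contribution is already contained in the control's 5%, along with passive antibody accumulation.

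Finally, internalised antibody is degraded and leaves its zirconium trapped in the cell. That makes the signal a record of cumulative delivery, but the antibody still put it there.

I would read the threefold difference as receptor-directed targeting, with roughly 10% of injected dose per gram attributable to specific uptake. I'd check that skeletal uptake is modest and similar between groups, but chelator loss is not a credible explanation for this gap.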